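How can a working protein look dead in every replicate? The yeast complex CORVET ties membranes together, but does little on vesicles formulated for its less demanding relative, HOPS. It needs several times more of one signalling lipid. Repeating a test designed around a stronger performer merely repeats the misleading negative.

**Worked case**

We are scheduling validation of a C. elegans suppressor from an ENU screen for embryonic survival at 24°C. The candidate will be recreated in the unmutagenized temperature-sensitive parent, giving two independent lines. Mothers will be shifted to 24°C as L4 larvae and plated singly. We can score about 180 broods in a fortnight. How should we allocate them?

Before choosing a sample size, ask whose performance set the conditions, since a weaker subject may stay at background however often it is measured. Here 24°C suits the isolate as the vesicle recipe suits HOPS. The isolate may carry helpful variants that the new lines lack. Spending every brood there could give a precise value near zero and eliminate a true suppressor.

The size of the adjustment does not carry over from lipids. In worms, just half a degree of cooling can expose rescue, although no offset is universal. Spend about 30 broods locating where parental survivors appear, descending in 0.5°C steps. If that is 23°C, commit to 24, 23.5 and 23°C. At each, run ten mothers apiece from the parent, the isolate, both edited lines and the isolate with its candidate reverted. Measure temperature at the plates, keep shift timing constant, and compare hatching fractions within each temperature.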